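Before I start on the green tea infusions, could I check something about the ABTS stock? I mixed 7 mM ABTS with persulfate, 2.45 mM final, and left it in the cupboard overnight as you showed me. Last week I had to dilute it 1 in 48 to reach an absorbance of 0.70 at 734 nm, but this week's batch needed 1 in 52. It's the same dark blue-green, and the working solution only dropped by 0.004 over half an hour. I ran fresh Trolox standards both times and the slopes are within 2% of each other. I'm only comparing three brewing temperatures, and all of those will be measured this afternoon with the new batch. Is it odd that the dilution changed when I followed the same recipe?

No, that's normal, and your new batch is fine to use. Going from 1 in 48 to 1 in 52 means the stock is only about 8% stronger, which small differences in persulfate weighing, room temperature or standing time can easily produce. That is why we dilute to an absorbance of 0.70 each time. Your drift of 0.004 shows the working solution is stable, and slopes within 2% show it responds just as last week's did.

For this afternoon:

- Make enough working solution for all the teas and standards, keep it out of the light, and check it is still 0.70 ± 0.02 when you start.
- Cool the infusions and try the hottest brew first at about 1 in 10, 1 in 25 and 1 in 50, as it will probably be the strongest. Choose a dilution that keeps all three within your Trolox curve, ideally at 20 to 80% inhibition.
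- Read everything at the same interval after mixing, usually six minutes, because tea catechins keep reacting after Trolox has finished.

If you can, brew three separate cups per temperature with the same leaf mass, water volume and steeping time, so you can tell a temperature effect from ordinary variation between cups.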